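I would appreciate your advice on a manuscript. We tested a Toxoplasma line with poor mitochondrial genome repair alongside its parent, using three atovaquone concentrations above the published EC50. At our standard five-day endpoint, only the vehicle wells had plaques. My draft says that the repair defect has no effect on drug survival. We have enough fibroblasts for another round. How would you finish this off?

Hold that sentence until you have incubated the treated wells for longer. At five days, dead parasites and slowly growing survivors both leave an intact monolayer, so your zeros could conceal a severalfold difference. Concentrations above the EC50 can still separate the lines.

Give about 500 tachyzoites per well 4–5 hours to invade, then replace the medium with drug or matched solvent. Maintain exposure until fixation, as a pulse would answer a different question about recovery.

Set up extra treated plates to inspect on days 5 and 7, leaving the others untouched. Look closely for groups of healthy vacuoles with no clearing around them. Stop the separate vehicle plates while countable, but carry both lines' treated plates to roughly day 12 and fix them together. Support for that endpoint is narrow, so use the extras to see when plaques actually emerge.

Stain, include the small plaques, and give each line's treated count as a percentage of its vehicle count, stating both endpoints. If the mutant has a late advantage, retest unfixed survivors and run unrelated drugs, such as pyrimethamine, for the same period.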